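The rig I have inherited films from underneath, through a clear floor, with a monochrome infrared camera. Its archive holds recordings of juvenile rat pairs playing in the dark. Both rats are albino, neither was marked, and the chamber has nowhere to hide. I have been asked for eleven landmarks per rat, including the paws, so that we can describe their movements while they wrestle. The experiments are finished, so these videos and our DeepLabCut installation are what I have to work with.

Wrestling is where a multi-animal project will serve me worst. It must sort detections into bodies and follow them over time, and tangled rats will produce missing points and swaps however diligently I label. I would rather use single-animal mode, which outputs every named point, and give each rat its own names. That requires visible identities, which I will have to add.

First, I will run a multi-animal tracker just to place markers. I will track about six points per rat, because tracking only two can fail, and correct the identity swaps. Then I will draw two of those points per rat onto color copies of the videos, magenta for one and cyan for the other. The markers need not be perfect, and having roughly three quarters right may be enough.

Next comes the decisive step. I will create a project with `multianimal=False` and 22 parts, such as `magenta_snout` and `cyan_snout`, with no skeleton links between rats. I will label both animals by their markers, sample wrestling heavily, and add about 200 frames at a time until held-out accuracy plateaus. Training and prediction must both use the marked copies.

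To check it, I will hand-label unseen scenes with the rats together and apart. A correct point needs the right rat, the right landmark and a position within my tolerance, say one paw width. I will divide correct points by all true points for target match, and by predicted points for prediction match. Target match decides, since the other ignores omissions. I expect little gain when the rats are apart.

I will tally misplacements, wrong parts and wrong identities separately, as the first two may rise, and flag sudden leaps and odd body lengths. Any interval with a rat lifted out gets deleted, because it will still have coordinates. The evidence is thin and mostly from mice, so I will compare both modes on this rig before processing the archive.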